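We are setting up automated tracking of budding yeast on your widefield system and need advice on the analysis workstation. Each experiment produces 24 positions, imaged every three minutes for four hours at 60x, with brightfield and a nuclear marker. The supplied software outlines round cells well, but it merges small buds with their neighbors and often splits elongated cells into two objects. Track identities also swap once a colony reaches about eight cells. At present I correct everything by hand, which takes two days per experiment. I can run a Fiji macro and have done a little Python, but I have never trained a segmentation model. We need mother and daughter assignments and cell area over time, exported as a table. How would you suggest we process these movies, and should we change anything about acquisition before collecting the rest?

I would use Cell-ACDC with YeaZ for segmentation. Both are free, and Cell-ACDC provides a graphical interface for tracking, correction and mother and bud assignment, with CSV export. YeaZ comes pretrained on budding yeast, including buds and unusual shapes, so you probably won't need to train anything. Ask us about installing it in its own Python environment on the workstation. An NVIDIA GPU speeds it up, but your roughly 2,000 frames are manageable as an overnight job without one.

Start with two or three positions you have already corrected, including a crowded one. Import them through Bio-Formats, check the pixel size, align the frames and segment with the brightfield weights. Lower the minimum object size if buds disappear, and increase the minimum seed distance if elongated cells split. Settle segmentation first, since merges and splits cause many identity swaps. If YeaZ still struggles, try Cellpose, which you can fine-tune in its own interface on a few dozen corrected frames.

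Next, track with the YeaZ tracker and batch the remaining positions. Correct errors in time order, then review the proposed mother and bud pairs, using the nucleus passing through the neck at anaphase to settle doubtful ones. Export position, frame, cell ID, mother ID and area, and decide beforehand whether a bud counts toward its mother's area until division. Expect some manual checking in crowded colonies.

Do run one pilot before collecting the rest. Three minutes at 60x is fine, but seed only a few well-separated cells per field and keep them in one layer under an agarose pad or in a microfluidic chamber, as no tracker copes well with piled-up cells. Use hardware autofocus if available, and take three brightfield planes about 1 µm apart to find which offset segments best. Then keep that offset fixed, because focus changes apparent area. If lineages remain ambiguous, a bud neck marker such as tagged Myo1 shows both parentage and division time.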